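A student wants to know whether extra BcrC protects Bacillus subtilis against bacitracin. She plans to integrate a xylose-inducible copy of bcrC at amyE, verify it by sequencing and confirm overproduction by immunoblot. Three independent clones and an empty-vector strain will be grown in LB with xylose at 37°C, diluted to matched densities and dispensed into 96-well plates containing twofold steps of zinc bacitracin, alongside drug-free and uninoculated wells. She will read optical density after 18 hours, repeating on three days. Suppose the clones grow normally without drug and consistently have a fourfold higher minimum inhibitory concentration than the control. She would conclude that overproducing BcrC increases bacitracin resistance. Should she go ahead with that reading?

Bacitracin traps undecaprenyl pyrophosphate, and BcrC dephosphorylates that same lipid, so extra enzyme should leave less target available and keep the carrier cycling. The result would make mechanistic sense, but it is worth asking whether anything else could produce it.

The drug might lose activity over 18 hours or adsorb to plastic and cells. Either could shift the absolute inhibitory concentration, but both strains experience the same medium, plates and inoculum density, so neither readily explains a consistent difference. Zinc rises with the antibiotic and could become inhibitory in the highest wells. That would more plausibly cap the advantage of the overproducer than create one, since BcrC has no obvious role in removing zinc.

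Induction could fade as the cells consume xylose, although LB contains little glucose to repress the promoter and the immunoblot will confirm overproduction. Fading would again tend to shrink the effect. The empty-vector strain also receives xylose and controls for the marker and the disruption of amyE, while three independent clones make a chance resistance mutation unlikely.

Bacitracin also induces the native defences, including BceAB and the chromosomal bcrC. These are present in both strains, so the comparison measures what extra BcrC adds to them. Overproduction might additionally stimulate an envelope stress response, but normal growth argues against gross stress, and her claim does not specify a direct mechanism. Finally, a single late reading can confuse slow growth with inhibition, but the strains grow normally without drug, and a reproducible shift of two dilution steps exceeds the usual one-step uncertainty.

She should go ahead with that reading as it stands. I see little risk that these alternatives account for the shift, and I would be confident that overproducing BcrC increases bacitracin resistance under her conditions.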